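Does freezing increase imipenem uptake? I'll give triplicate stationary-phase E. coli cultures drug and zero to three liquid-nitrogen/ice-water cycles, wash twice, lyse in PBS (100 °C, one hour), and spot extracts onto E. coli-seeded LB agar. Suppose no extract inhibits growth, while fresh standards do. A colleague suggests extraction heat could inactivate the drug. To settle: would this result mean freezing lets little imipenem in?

The inference depends on drug in an extract behaving like drug in a fresh standard. The standards show that the indicator lawn responds to intact imipenem, but they have been neither heated nor carried through the cell preparation.

Heating is the largest difference. Imipenem has a strained beta-lactam ring that hydrolyses appreciably over hours even at body temperature, and phosphate buffer can promote the reaction. The opened product has no antibacterial activity. At 100 °C, a rough expectation is a half-life of minutes, and even a ten-minute half-life would leave under 2% after an hour. Since a washed pellet holds little drug to begin with, a much smaller loss could erase the inhibition zone. Boiling can suit a heat-stable antibiotic such as tobramycin, but it does not suit this one. Nor does equal heating of all samples cancel the error, because high and low uptake both read as zero once they fall below detection.

Recovery from the cells is a second difference. Imipenem acts in the periplasm, where it binds its targets covalently. Bound drug cannot inhibit the lawn, while free drug can escape during two washes, perhaps faster from cells damaged by freezing. This loss could also be substantial and would remain even with gentler extraction.

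The result would therefore not mean that freezing lets little imipenem in. The colleague is very likely right, and blank extracts are expected whatever the uptake. This can be confirmed by adding a known, modest amount of imipenem to drug-free lysate and comparing heated and unheated portions. Uptake would be better measured by rapidly separating cells through silicone oil, extracting cold in a near-neutral buffer such as MOPS, and assaying promptly by LC-MS against standards processed identically. Radiolabelled imipenem would also capture the bound fraction.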